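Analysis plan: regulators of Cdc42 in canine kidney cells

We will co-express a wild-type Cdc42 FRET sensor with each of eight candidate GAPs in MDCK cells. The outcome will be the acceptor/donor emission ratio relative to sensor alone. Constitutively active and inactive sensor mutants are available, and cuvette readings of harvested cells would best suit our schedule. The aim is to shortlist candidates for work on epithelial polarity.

The assay format will be chosen before any candidate is scored. In HEK293T cells, a TC10 sensor reads nearly fully active in fixed monolayers but at baseline in starved, trypsinized, chilled suspensions, where true GAPs would be scored as negative. Whether Cdc42 in MDCK cells shares this behavior is not established, so wild-type and both mutant sensors will first undergo two preparations, each beginning 48 hours after transfection.

Unstarved monolayers on poly-L-lysine will be fixed in 1.0% formaldehyde in PBS for 15 minutes, washed twice in PBS and read at once. Parallel cultures will be serum-starved for 6 hours in medium with 2.0% bovine serum albumin, washed in PBS, briefly trypsinized and held unfixed in cold PBS on ice until read.

Within each preparation, the inactive mutant will define the floor and the active mutant the ceiling. Candidates will later be scored for a decrease from identically prepared sensor-only cells.

If the suspended wild type stays well above its floor, the screen will proceed in cuvettes. Otherwise, we will use attached, unstarved cells.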